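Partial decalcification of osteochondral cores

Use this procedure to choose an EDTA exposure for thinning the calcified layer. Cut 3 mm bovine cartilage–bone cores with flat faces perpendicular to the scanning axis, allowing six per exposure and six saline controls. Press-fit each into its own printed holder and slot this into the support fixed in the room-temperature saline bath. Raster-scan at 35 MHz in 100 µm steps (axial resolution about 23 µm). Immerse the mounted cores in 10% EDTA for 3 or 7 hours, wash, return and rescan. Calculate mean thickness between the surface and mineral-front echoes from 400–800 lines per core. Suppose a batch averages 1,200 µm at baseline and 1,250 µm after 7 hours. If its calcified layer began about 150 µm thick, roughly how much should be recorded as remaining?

Your subtraction assumes that the extra 50 µm is formerly calcified tissue now lying above the mineral echo, so it is worth asking what else the handling could do to that distance.

Saline and EDTA can both change cartilage hydration, and swelling of about 4% would reproduce the whole increase. However, these cores are already wet, remain anchored to bone, and are scanned in the same saline both times. Their collagen network restrains swelling, and seven hours of EDTA should leave it intact. The concentrated solution would, if anything, shrink the cartilage slightly, with recovery during washing. A lasting 4% expansion is unlikely, and your saline controls will reveal any drift from soaking alone.

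Retained EDTA also raises sound speed, making the layer look thinner. Even a 1% residual change would hide only about 12 µm, and washing back into saline reduces it. A slightly different sound speed in the newly demineralised strip would contribute just a few micrometres. Neither changes the rough answer.

The holder could introduce tilt or let EDTA reach the sides, but each core stays mounted and returns to a fixed support. Measuring between two echoes cancels vertical displacement, and even five degrees of tilt adds only about 5 µm. Seepage could make the rim advance faster, which would show in the raster map. The shift is about twice the axial resolution, and the average position of these well-separated echoes can be located more finely than that.

Record about 100 µm of calcified layer remaining on average, since roughly 50 µm of the original 150 µm has been demineralised. Correct for any change in the saline controls as usual. Seven hours has removed the mineral from about a third of the layer.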